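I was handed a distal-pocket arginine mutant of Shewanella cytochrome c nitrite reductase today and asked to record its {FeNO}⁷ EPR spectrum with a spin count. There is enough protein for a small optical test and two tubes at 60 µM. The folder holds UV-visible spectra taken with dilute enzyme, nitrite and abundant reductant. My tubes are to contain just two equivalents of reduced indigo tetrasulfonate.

Those optical spectra flatter the protein, because spare reductant rebuilt the nitrosyl whenever NO escaped. My tubes will run out of electrons, and I should expect to miss half to two thirds of the signal. I need free NO to force rebinding.

I also mustn't hurry. A mutant may accumulate nitrosyl for over an hour, apparently because reduction is unfavorable until the proximal ligand slowly lets go. Extra dye is unlikely to speed that up.

I'll give the enzyme 30 minutes with 2 mM nitrite and 120 µM reduced dye in anaerobic 50 mM HEPES, pH 7, and freeze one tube. The other gets the NO donor DEANO at 1.8 mM, from 20 mM stock in anaerobic NaOH at pH 11 or higher. It stays capped for 60 more minutes before anaerobic freezing.

That schedule isn't optimized, so first I'll rehearse the ratios at 10 µM in a capped 1 mm cell and see when the heme bands settle. Finally, I'll double-integrate against Cu-EDTA near 100 K without saturation, correcting for dilution and aiming for one spin per active site.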